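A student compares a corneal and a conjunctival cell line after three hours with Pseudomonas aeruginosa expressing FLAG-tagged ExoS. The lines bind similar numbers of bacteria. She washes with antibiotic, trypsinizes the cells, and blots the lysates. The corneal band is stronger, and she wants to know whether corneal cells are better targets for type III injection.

**Why is equal binding insufficient to answer her question?**

Lines can differ severalfold in uptake, even of a mainly extracellular organism. Effector held or secreted by internalized bacteria survives trypsin and adds to the band. Normalizing to cell-associated colonies cannot help, because that count combines internal and external bacteria.

**What should she measure?**

She should infect chamber slides using the blot's medium, dose, and duration, adding a time point before rounding. She labels external bacteria with antibody, then fixes, permeabilizes, and labels all bacteria in another color. Those bearing only the second color are internal. After scoring about 150 cells per condition across independent experiments, she calculates corneal to conjunctival ratios for ExoS, internal bacteria per cell, and external bacteria per cell.

**What may she conclude?**

If the ExoS ratio follows the internal ratio, she should report greater cell-associated ExoS alongside greater internalization. That correlation neither supplies a correction factor nor excludes an additional injection difference. If uptake is negligible or alike, greater injection is a reasonable interpretation.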